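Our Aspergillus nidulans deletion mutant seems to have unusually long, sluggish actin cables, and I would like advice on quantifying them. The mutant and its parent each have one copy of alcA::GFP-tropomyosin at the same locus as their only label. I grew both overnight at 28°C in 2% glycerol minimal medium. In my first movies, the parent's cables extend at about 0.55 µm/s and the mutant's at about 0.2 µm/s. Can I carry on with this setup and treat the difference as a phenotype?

Yes, carry on. Long, slow cables on glycerol would point to the label if you were expressing Lifeact from alcA. Lifeact stabilizes actin even at that expression level, and such strains need 2% threonine plus 0.01% glucose to bring it down. Your only label is GFP-tropomyosin, which glycerol supplies at about the native level, and your parent strain runs at the expected speed. An ordinary comparison is what you need.

1. Keep both strains in 2% glycerol minimal medium, overnight at 28°C, with matching inoculum, volume and growth time. Tropomyosin would give no clear cables in the mixture used for Lifeact.

2. Film them in that medium during the same session, with identical illumination. Collect an image every 100–200 ms for 30–60 s, choosing growing tips before you look closely at their cables.

3. Hide the strain names from whoever traces the movies, and accept only cables whose ends remain in focus.

4. For each growth phase, divide the length added by its duration. Do the same separately for shortening, and write down how long each cable was just before it came apart.

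5. Use the parent as your quality check each day. Its tips should look normal, with cables of around 2–5 µm that grow and shrink at roughly 0.4–0.6 µm/s.

6. Repeat with independent cultures on at least three days. Average within each hypha and then within each culture, and report the difference between strains with a confidence interval based on those cultures.

7. Put the gene back, or examine a second independent deletion isolate, to tie the effect to the deletion.

If the difference persists across cultures and follows the genotype, report it as a defect in cable elongation. The movies you already have can count as your first replicate, provided they meet the same criteria.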